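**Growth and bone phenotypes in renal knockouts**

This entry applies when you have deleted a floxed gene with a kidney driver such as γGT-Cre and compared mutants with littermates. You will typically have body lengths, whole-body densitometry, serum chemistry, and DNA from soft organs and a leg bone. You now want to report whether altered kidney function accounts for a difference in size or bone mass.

Most panels declare the skeleton unrecombined after one negative long bone. That overlooks the spine, which develops from other embryonic tissues and can undergo γGT-Cre excision when the leg shows none.

1. **Run excision PCR on spine from several mutants.** This matters most, because body length and whole-body density both depend on it. Separate bone from cord if you can.
2. **Include ear or muscle.** These reveal germline deletion, whereas tail DNA may reflect local activity.
3. **Inspect newborn tails and radiograph all genotypes.** Outwardly normal mice can hide wedged or fused vertebrae that distort both measurements.
4. **Report limbs separately.** When the spine is positive, changes in excision-negative bones, with mineral and hormone data, better support a systemic cause.
5. **Follow up spinal excision with a reporter and expression staining.** Its consequences are poorly established, and cells that never use your gene may be unharmed.
6. **Confirm with an independent or adult-induced driver.** A defect that disappears under comparable renal dysfunction suggests an extrarenal or developmental source.

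If no spine was collected, name the tissues sampled and state that axial deletion remains possible.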